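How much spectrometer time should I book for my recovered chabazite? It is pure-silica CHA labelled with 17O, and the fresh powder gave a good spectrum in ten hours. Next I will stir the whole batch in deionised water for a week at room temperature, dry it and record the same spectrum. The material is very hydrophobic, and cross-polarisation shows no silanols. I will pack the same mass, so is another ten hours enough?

Probably not, because that soak could remove nearly half your label. Water need not fill the pores to exchange with framework oxygen. Small amounts get in and bonds break and re-form within hours, even without detectable silanols.

If a fraction f exchanges, the signal per milligram falls to 1 − f. Signal-to-noise grows with the square root of the scan count, so you need 1/(1 − f)² times as many scans. For CHA stirred for a week, plan on f of roughly 0.4–0.5, which means about 30–40 hours. That size is inferred from label uptake, and preparations may differ.

If you can, do the aqueous work on unlabelled CHA and keep this batch dry. Otherwise, put a small portion through the same duration, stirring and drying first. Compare its short-flip-angle 17O MAS intensity per milligram with that of untreated powder of known enrichment. The ratio gives 1 − f, within several percentage points, and you can book from that. Diffraction and 29Si NMR reveal damage, but cannot tell you whether the label survived.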